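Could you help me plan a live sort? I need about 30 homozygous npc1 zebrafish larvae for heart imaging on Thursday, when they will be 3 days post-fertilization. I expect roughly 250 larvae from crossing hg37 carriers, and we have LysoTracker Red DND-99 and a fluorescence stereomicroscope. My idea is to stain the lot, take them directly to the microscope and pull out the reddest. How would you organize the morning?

Build in a 2-hour washout. At this age, freshly stained mutants are only slightly brighter than their siblings, so picking immediately works poorly. After the washout, the olfactory placodes remain strongly stained in mutants but not in siblings.

Rinse twice at 8:00 and stain for an hour in the dark, with the dye at 1:1000 in egg water. At 9:00, rinse three times and leave the larvae in dye-free egg water. At 11:00, anesthetize and mount them, and take your 30 from those with bright placodes, nearly all of which will be mutants.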